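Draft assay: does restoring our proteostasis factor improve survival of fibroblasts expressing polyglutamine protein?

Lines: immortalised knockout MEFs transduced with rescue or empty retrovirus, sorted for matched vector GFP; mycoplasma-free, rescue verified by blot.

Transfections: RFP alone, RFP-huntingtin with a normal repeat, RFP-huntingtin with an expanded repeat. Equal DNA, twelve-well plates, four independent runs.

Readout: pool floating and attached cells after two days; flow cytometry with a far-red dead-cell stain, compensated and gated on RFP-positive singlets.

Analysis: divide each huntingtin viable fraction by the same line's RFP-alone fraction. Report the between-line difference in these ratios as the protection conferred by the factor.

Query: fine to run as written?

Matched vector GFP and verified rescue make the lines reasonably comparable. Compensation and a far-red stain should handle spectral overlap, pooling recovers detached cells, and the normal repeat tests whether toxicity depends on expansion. But which well shows how these cells fare without a transfected protein? None does. Every condition forces overexpression, and cells missing a proteostasis factor may die from that burden even when the protein is only RFP. If rescue relieves it, survival rises in numerator and denominator together, and the two lines could give identical ratios despite very different amounts of death.

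Would any planned control expose that? Matching GFP equalises the existing load without showing that both lines can bear more. The blot shows only that the factor is present, and four runs would repeat the same cancellation. Dividing by normal-repeat huntingtin is no safer, because it too could be selectively toxic to the knockout. There is thus a real risk of hiding both the vulnerability and its rescue.

The assay should gain a reagent-only condition, without DNA, for each line in every run. Harvest it identically and gate on singlets without requiring RFP, checking the raw values for unequal reagent toxicity. Divide the viable fractions for RFP alone, normal repeat and expanded repeat by that baseline, and compare each between lines.

Keep this denominator unless RFP alone comes out near one in both. Rescue across all three constructs would suggest protection against general expression stress, while a claim about the expansion still needs a difference between the two repeats.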